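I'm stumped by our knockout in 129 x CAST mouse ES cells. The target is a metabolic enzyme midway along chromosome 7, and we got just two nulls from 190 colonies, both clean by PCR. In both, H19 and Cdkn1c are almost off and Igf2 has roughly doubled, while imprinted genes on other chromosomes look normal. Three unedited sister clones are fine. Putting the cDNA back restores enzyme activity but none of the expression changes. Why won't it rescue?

Most likely both clones have lost maternal distal chromosome 7 and carry two paternal copies. H19 and Cdkn1c are maternally expressed and Igf2 is paternally expressed, so paternal disomy predicts exactly your pattern. A Cas9 break midway along the chromosome can cause loss of heterozygosity out to the telomere, making the edit homozygous while leaving the PCR clean. The cDNA can't reverse that.

Your hybrid makes this easy to test. Sanger sequence a few 129/CAST SNPs in genomic DNA, proximal to the cut, just distal and near H19, alongside the parent and sister clones. Heterozygosity proximally with only paternal alleles distally supports recombination at the break, while loss throughout suggests whole-chromosome disomy. Add copy-number qPCR to exclude a maternal deletion, though that explains doubled Igf2 less well.

If heterozygosity is intact, check methylation at the H19 ICR and KvDMR1. Imprints drift in ES cells, but this would require changes at two separate control regions.

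Two nulls from 190 suggests that biallelic editing was inefficient or selected against, enriching for rare recombinants. Type any single-allele edits too: similar losses there implicate the editing, while losses confined to nulls hint at selection, though two clones can match by chance. Remake the nulls with better guides that match both alleles, checking for CAST variants, or target the alleles sequentially. Keep clones with two different indels and parental heterozygosity genome-wide, and use a conditional allele if nulls remain scarce. For now, attribute to the enzyme only those phenotypes that the cDNA rescues, and don't call it dispensable, since these clones may tolerate its loss only in an altered background.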